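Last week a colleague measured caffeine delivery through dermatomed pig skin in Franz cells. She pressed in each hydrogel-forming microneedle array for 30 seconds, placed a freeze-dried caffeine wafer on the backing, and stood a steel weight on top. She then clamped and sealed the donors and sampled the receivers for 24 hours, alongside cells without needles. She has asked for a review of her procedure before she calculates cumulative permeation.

Her assembly suits this experiment. The point worth considering is how the arrays were held down, and that depends on the form of the reservoir.

When the donor holds a liquid such as PEG 400, the formulation needs an open route to the backing, which tempts people to use a loose mesh weight. The needles can slip out beneath it before taking up water from the skin, and they then deliver nothing. That arrangement calls for a rigid open grid, clamped into the cell over a thin spacer that leaves room for swelling.

Her caffeine was in a wafer. A solid reservoir sits directly on the backing and passes the load of the weight to the array, and no liquid has to flow past the weight. The conventional assembly is appropriate, so there is no reason to rebuild the cells or repeat the run.

She should calculate cumulative permeation as planned, correcting for the drug removed in each sample, and report the mean and spread beside those of the cells without needles.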